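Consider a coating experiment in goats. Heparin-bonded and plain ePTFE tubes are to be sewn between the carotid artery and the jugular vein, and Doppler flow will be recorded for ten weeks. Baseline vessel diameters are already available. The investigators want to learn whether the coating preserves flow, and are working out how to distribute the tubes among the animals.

Start with why flow falls. Tissue thickens near the venous junction, sometimes within four weeks, and neither tube can be assumed exempt.

Now write head drainage = left jugular flow + right jugular flow + collateral flow.

One implant jeopardizes one term. Two can leave only collaterals, and if those fall short, brain edema can kill the goat. Therefore implant one side, spare the other, and measure both veins weekly. If both shrink, seek prompt veterinary review for the brain, whatever the patency.

Findings are limited and mixed, so test this reasoning against your own scans and necropsies.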